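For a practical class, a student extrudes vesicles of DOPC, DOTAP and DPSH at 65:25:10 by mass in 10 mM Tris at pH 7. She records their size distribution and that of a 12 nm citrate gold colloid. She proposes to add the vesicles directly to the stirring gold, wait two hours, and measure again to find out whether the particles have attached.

**When does direct mixing fail with thiol liposomes?** It fails when DPSH's phosphate leaves the membrane negative, repelling citrate gold in low salt before bonds form.

**Does that apply to her sample?** It does not. Cationic DOTAP outnumbers DPSH, so her vesicles are already positive and attract the particles.

**How should she proceed?** She should mix as planned. A Z-average larger by about two gold diameters, with a narrow distribution and no free gold or aggregate peak, supports attachment, although it does not show that the attachment is covalent.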